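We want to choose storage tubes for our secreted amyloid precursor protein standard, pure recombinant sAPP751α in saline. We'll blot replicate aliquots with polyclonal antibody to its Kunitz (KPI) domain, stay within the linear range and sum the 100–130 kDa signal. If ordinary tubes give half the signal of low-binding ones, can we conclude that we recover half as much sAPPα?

Saturation is the usual objection, but you'll be in the linear range.

Reading one window as one substance misleads when something else shares it, as glycine probably dominates the supposed myo-inositol peak in spectra of mouse lumbar cord. In human cortex, anti-KPI can count an unidentified 100 kDa band, and even the proper upper band may include full-length APP, so it cannot establish secretion.

That confusion requires other KPI-bearing proteins, and your tubes hold a single purified fragment.

So yes, your conclusion would stand. Load equal volumes, sum the window, subtract background and average the replicates. Half the signal means about half the recovered sAPPα, and you should choose the low-binding tubes.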